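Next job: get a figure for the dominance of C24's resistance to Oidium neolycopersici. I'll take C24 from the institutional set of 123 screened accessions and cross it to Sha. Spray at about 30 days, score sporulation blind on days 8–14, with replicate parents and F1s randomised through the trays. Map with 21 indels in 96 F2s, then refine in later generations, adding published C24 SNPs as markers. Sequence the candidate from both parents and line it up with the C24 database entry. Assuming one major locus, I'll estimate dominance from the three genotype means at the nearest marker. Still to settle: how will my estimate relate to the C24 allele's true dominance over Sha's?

If the final figure proved wrong despite well-behaved parents and F1s, one explanation would be that the seed labelled C24 was another accession. Mix-ups happen in large collections, and the infection controls would miss one because every plant would descend from the same stock. Here, however, published C24 SNPs must segregate as predicted, and the candidate sequence will be compared with the C24 entry. An unrelated accession would probably fail many of those markers and show several sequence mismatches. An undetected substitution is therefore unlikely. An isolated difference among otherwise matching variants would instead suggest a mutation in that stock, which the alignment would expose.

A less visible step is treating the marker genotype as the resistance genotype. Recombinants blur the three classes, although the parents and F1s look perfect. With recombination fraction r, the additive effect a shrinks by a factor of (1 − 2r), and the dominance deviation d by its square. The estimated ratio d/a is therefore the true ratio multiplied by (1 − 2r).

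Twenty-one evenly spread markers give roughly 25 cM spacing in Arabidopsis, placing the nearest typically about 6 cM away and at worst about 12 cM. The initial ratio would thus be roughly 10% too small in magnitude, or a little over 20% in a poor position. This would not reverse its sign or make complete dominance or recessiveness look additive. At 1 cM after refinement, the bias is only about 2%, well below the sampling error from 96 plants.

Given one major locus, the estimate should be close to the C24 allele's true dominance over Sha's on the sporulation scale used, with a slight pull towards additivity. It should be calculated as the heterozygote mean minus the homozygote midpoint, divided by half the C24-minus-Sha homozygote difference, so that +1 means dominant resistance and −1 recessive. Retyping the scored F2s with the closest final marker will remove nearly all of the bias.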